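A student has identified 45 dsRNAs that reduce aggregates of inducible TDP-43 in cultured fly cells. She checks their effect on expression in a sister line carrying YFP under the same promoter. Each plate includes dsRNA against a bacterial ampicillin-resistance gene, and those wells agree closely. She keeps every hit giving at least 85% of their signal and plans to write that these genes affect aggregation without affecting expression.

Question 1. Does her comparison support that statement?

It does not yet. A foreign-gene dsRNA can silence a host gene through a short match and so reduce expression. Every replicate would share that error. She can say only that the hits resemble this particular control, whose neutrality is untested.

Question 2. How much expression could a passing hit have lost?

If the control gives a fraction c of the neutral signal and her tolerance is t, the loss can reach 1 − c(1 − t). Supposing c were 0.8, her 15% tolerance would admit losses of 32%. Evidence on the real size of such biases is thin, so she must measure c.

Question 3. What should she do next?

Above all, she should compare per-cell YFP among her control, an unrelated dsRNA and untreated cells, identically induced, in independent experiments. Close agreement validates her filter. If her control alone is low, she should provisionally multiply each hit-to-control ratio by c, then retest against a validated control in both lines. If both dsRNAs are equally low, she should suspect a general treatment effect and retain dose-matched controls.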